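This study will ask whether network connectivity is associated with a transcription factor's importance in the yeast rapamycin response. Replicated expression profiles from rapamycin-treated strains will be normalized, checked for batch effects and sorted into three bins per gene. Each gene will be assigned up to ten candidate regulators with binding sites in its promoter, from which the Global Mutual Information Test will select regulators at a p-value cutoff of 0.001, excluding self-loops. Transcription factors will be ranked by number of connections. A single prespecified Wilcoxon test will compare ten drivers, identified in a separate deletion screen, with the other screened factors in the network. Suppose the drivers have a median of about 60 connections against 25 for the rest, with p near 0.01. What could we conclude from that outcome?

The network links a factor to a gene when it has a promoter site there and its expression is informative about that gene's expression. Another algorithm would give different counts, but the same rules apply to every factor, and driver status comes from a separate screen that plays no part in the inference. The method therefore has no way to favour factors for being labelled drivers, and the single prespecified test avoids selecting a flattering analysis.

We will conclude that connectivity in this network is associated with importance in the rapamycin response, with drivers having roughly 2.4 times the median connections. With ten drivers, the size of that difference will be approximate.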